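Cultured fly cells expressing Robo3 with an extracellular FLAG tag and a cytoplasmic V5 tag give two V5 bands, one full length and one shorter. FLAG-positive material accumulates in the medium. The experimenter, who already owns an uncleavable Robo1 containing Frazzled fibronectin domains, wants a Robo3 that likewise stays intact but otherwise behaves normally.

Each cut converts full-length receptor, L, into a V5 fragment, F, so F/(F + L) estimates cleavage. The fragment's deglycosylated size, read against truncation standards, locates the cut.

Signaling also depends on surface abundance, which RPTP69d raises. An interpretable mutant must therefore lower the cleaved fraction while preserving that interaction. Copying Robo1's swap achieves neither in cultured cells, although other boundaries remain untested.

It follows that you should map Robo3's cut and mutate narrowly around it. Require lower F/(F + L), less released FLAG, retained Slit and RPTP69d binding, and normal RPTP69d-driven surface enrichment.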